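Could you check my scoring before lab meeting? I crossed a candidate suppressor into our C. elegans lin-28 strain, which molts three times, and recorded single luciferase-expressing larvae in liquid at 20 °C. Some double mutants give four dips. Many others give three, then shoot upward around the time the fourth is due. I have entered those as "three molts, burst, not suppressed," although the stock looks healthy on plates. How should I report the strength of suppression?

Hold off on that label. A rise replacing a dip can be a molt in which the pharyngeal cuticle failed to shed, so your "unsuppressed" worms may have regained a fourth molt.

1. Repeat the recording and stop it after the rises appear.
2. Recover worms from the wells, keeping each matched to its trace, and include double mutants with four normal dips. Your healthy plates cannot settle this, because the defect can be confined to liquid.
3. Examine head and vulva by differential interference contrast microscopy. Failed shedding leaves old cuticle attached through the mouth plug, sometimes with the pharynx partly torn out. Bursting pushes tissue through the vulva. Retained late embryos argue against immediate death, but may reflect starvation and do not prove a vulval defect.
4. Report attempted and completed molts separately, with culture conditions. Three dips plus confirmed shedding failure means four attempted and three completed, which is partial suppression. For worms that really burst, three is a minimum.

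This reading rests on endpoint microscopy of lin-28; lin-46 animals, so let your own strain's anatomy decide.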